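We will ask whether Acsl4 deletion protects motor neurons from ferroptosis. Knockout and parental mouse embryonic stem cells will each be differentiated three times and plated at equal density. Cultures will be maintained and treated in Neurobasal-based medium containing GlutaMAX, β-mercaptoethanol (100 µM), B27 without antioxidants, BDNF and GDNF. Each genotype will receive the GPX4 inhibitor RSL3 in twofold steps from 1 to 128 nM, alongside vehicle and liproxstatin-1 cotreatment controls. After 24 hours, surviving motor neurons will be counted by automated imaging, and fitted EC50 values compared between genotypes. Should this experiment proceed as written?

Comparing EC50 values requires the parental neurons to die well within your dose range, leaving room for the knockout curve to shift right. A ceiling of 128 nM can suffice for very sensitive cells, so what matters is whether this medium keeps them sensitive. Omitting the B27 antioxidants removes the obvious obstacle, vitamin E, but you still have 100 µM β-mercaptoethanol.

That thiol could react with the chloroacetamide of RSL3, although little of it is thiolate at culture pH, so I doubt direct quenching dominates. Its biological effect worries me more. It converts cystine into forms that cells import independently of the cystine-glutamate antiporter, raising cysteine supply. The textbook expectation is that this rescues cells from erastin while leaving RSL3 effective, because GPX4 lies downstream. However, cysteine also feeds hydropersulfides, which trap lipid radicals without GPX4, and extracellular thiols can promote selenium uptake from selenite, supporting GPX4 production. Either could raise the RSL3 dose needed, especially where inhibition is only partial.

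With such a low ceiling, even a moderate shift could leave both genotypes mostly alive and both EC50 values undefined. Liproxstatin-1 would then have nothing to rescue, and a real benefit of Acsl4 deletion would be hidden. Equal plating density and three differentiations handle density effects and batch variation reasonably, but neither addresses this.

I would not proceed as written. I consider masking by β-mercaptoethanol a substantial risk, though labs report conflicting results on this effect with RSL3, and its magnitude in your neurons is uncertain. Switch both genotypes to medium without it for the treatment period, including the vehicle and liproxstatin-1 wells. Before committing all three differentiations, run one pilot in that medium up to about 2 µM RSL3 to confirm that vehicle-treated neurons stay healthy and that your range brackets both transitions.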